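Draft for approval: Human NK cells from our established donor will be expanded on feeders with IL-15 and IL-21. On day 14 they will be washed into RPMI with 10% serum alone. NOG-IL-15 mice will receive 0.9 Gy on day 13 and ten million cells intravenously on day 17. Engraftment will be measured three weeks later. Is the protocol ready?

Comments: These cells have a history of strong stimulation, and a physiological state can persist after its trigger is gone. Warm-reared nematodes, for instance, largely fail to make certain stress granules during a later heat shock, possibly through acclimation. NK cells taken straight from cytokines can cause sometimes severe weight loss in irradiated recipients within 24–48 hours, probably because they are still activated.

That concern applies when stimulation continues until shortly before transfer. Here it ends on day 14, leaving three cytokine-free days, within the 2–4 that can prevent the problem while preserving engraftment. The hosts supply IL-15 thereafter, so proceed as drafted.

1. Irradiate the mice on day 13.
2. Wash and reseed the cells on day 14.
3. Complete routine cell checks, wash and inject on day 17.
4. Weigh daily as usual, and count human CD45⁺CD56⁺ cells at three weeks.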